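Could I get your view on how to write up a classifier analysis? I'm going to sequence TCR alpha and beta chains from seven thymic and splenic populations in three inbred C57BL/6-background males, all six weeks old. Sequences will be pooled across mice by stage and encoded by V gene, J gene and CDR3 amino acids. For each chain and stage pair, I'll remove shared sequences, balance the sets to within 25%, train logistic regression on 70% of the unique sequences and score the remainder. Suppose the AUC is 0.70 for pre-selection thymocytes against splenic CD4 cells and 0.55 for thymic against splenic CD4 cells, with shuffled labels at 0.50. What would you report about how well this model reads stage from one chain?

Let's follow a receptor from mouse to score. First it joins sequences from two other animals. To blur stages, those mice would need substantially different recombination or selection preferences. Ours share receptor loci, MHC, age and sex, so they mostly supply different draws from the same distribution, and pooling should cost little.

Our chain also loses its partner and, when we collapse duplicates, its abundance. If it occurs in both stages, it is discarded. That avoids contradictory labels but preferentially removes easily generated sequences, so the score describes those remaining. With very unequal depths, this could nudge an AUC near chance, though it is unlikely to explain 0.70. Finally, the chain enters either training or testing, never both, and the modest class imbalance doesn't inflate AUC.

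We would report, for each chain, modest discrimination between pre-selection and splenic CD4 sequences, and little between thymic and splenic CD4 sequences. Among held-out, unique, unshared sequences pooled from three mice, the model ranks a random pair, one from each stage, correctly 70% and 55% of the time, against 50% by chance. That fits a repertoire shift arising mainly in the thymus, but this model cannot reliably assign an individual chain to its stage.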